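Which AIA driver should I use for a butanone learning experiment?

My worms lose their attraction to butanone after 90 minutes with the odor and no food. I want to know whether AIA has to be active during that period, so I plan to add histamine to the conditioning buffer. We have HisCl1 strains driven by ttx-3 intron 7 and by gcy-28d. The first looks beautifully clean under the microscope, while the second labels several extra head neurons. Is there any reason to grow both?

The usual choice is the cleanest driver, but here it risks a false negative. Worms can learn normally with acute silencing aimed only at AIA, probably because other neurons compensate.

Make gcy-28d your main strain, provided it labels AIA reliably. Condition with and without 1 mM butanone, each with and without 10 mM histamine. Wash three times, assay on histamine-free plates, and test the odor-by-histamine interaction by two-way ANOVA. Learning without histamine and attraction after histamine alone must both be normal.

If learning fails on histamine, remove the channel from AIA. Inject sense and antisense HisCl1 plasmids at equal concentrations, both under the long ins-1 promoter. If learning returns, AIA contributes. Double-stranded RNA can spread, so target the line's GFP marker the same way and see which cells go dark. ASI may also be affected and is often too faint to judge.

Run ttx-3 alongside for comparison. Normal learning there, together with rescue in the broad strain, suggests redundancy, although weaker silencing by the clean driver remains possible.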